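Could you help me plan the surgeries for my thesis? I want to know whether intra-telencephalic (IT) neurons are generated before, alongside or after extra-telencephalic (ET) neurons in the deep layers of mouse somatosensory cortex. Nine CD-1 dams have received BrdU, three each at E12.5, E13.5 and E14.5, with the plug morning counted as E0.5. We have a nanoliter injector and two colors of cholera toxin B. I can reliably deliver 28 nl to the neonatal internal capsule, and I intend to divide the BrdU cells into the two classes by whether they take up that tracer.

Make the corpus callosum your main target, so that every IT call rests on a positive signal. Your capsule injection will mostly reach neurons born at E13.5. It will leave the E12.5 cohort almost blank, although those cells do not label from the callosum either. Counting them as IT could make IT production seem to lead when it largely follows.

1. Schedule surgery for P5. Many young IT neurons have a temporary callosal axon, which traced ET neurons almost never have. Waiting until after pruning could cost you about two thirds of the layer 6 labeling.

2. Pilot two sites, 1.0 and 1.4 mm posterior to bregma and 0.5 mm lateral. Examine brains two hours after injection, and adjust until tracer stays within the tract. Deposits in cortex reach only some of the axons.

3. Saturate the tract with 0.5% fluorescent cholera toxin B. Distribute about 460 nl per site between 1.05 and 1.35 mm deep, at up to 9 nl per second.

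4. In some pups, put your second color into the internal capsule on the side you will count. Double labeling should be almost absent.

5. Collect at P10 and image the hemisphere opposite the callosal injection. Require labeling in most neurons of the upper layers and layer 5A, and around 30% in layers 5B and 6. Discard poor fills because they exaggerate the ET share. Check that the label largely spares CTIP2-positive cells.

6. Within each layer and pulse date, calculate the IT fraction as callosally labeled BrdU-positive excitatory neurons divided by all BrdU-positive excitatory neurons. Negative deep-layer cells are only presumptive ET.

7. List cells lacking both colors separately and stain for TLE4, since they may form a distinct layer 6 population. It is less certain that the fill catches every deep IT neuron than that the cells it catches are IT.

Expect traced ET births to peak at E13.5, with E14.5 contributing most layer 5 IT neurons and about half of those in layer 6.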